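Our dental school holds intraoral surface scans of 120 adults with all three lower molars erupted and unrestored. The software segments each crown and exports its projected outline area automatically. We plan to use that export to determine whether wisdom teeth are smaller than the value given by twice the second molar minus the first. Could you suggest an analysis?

Extract maximum mesiodistal length and buccolingual width from those scans as well. Because area includes width, a wisdom tooth can miss its predicted area yet exceed its predicted length. Whether outline areas avoid this disagreement is untested, and neither measure has proven preferable.

For the same people, obtain D = (M3 − 2M2 + M1)/M1 from length, from length times width, and from outline area, each with a 95% bootstrap interval for its mean. State each direction separately. Conclude simply "smaller" only when the length and area intervals are all negative.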